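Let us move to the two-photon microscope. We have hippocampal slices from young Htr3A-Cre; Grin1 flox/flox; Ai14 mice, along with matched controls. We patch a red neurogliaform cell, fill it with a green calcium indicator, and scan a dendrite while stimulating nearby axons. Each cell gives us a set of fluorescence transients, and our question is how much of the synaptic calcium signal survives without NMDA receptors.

Much of that surviving signal could come through NMDA receptors themselves. Unlike Nkx2.1-Cre, which leaves almost no current, this driver abolishes it in roughly a quarter of red cells. About half keep NMDA/AMPA ratios above 1, in pups and juveniles alike. Those are tentative figures, so calibrate your cross.

After imaging, with inhibition blocked, measure AMPA current at −70 millivolts, add NBQX, and measure NMDA current at +50 using the same stimulus. Plot calcium against NMDA divided by AMPA. Cells at zero answer your question, and those within the control range become your same-slice comparison.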